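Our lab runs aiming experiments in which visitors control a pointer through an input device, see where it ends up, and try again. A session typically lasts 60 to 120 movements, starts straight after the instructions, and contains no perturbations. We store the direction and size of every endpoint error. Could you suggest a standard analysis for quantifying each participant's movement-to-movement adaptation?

The conventional analysis fits e[t+1] − e[t] = b0 + b1·e[t] across the session and reports −b1, but this mixes learning the device with correcting one's own variability. Early misses are large and share a sign, so they drag the rate down by an amount that depends on the person's initial guess. A constant-rate state-space model does not automatically separate the phases either.

Instead, let each participant's data determine where settled performance begins:

1. Obtain a robust mean of the ten final errors, using an intercept-only fit with bisquare weights.
2. Calculate its 95% interval width as 2·t(0.975, n−1) times the standard error, where n counts the movements.
3. Repeat with eleven movements, then twelve, until all are included.
4. Select the narrowest interval. Settled movements tend to tighten it, while learning movements widen it.
5. Run the regression above robustly on that window alone, reporting −b1, its interval and the window.

Inspect each window, since one is returned even for someone who never settled. Also compare against shuffled errors, because uncorrected independent noise scores about one.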